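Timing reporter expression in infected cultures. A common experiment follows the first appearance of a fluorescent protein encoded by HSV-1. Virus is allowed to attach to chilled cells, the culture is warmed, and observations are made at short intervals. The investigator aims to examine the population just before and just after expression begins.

Coordinated entry does not ensure coordinated expression. At 37°C, reporter onset stretches over three hours or longer, so neighboring samples contain both lit and unlit cells. To compress it, follow one hour of attachment at 4°C with rapid warming to 39°C, and hold that temperature. This contributes most, while raising the multiplicity from 5 to 20 helps less. Include equally heated, time-matched mocks. The benefit is demonstrated for CMV-driven reporters in Vero cells at multiplicity 20. Elsewhere, compare both temperatures first, verifying native genes by single-cell RNA staining. Within that system, use both changes whenever onset must be tight.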